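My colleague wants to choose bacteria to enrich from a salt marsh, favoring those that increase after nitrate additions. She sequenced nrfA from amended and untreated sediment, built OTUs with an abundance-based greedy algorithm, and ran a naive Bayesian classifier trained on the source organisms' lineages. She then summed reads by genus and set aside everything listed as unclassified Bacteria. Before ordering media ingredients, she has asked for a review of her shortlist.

Amplicons like these are copied from a gene whose history includes duplication and transfer between lineages. Similar nrfA sequences can therefore come from different phyla, while a single genus can carry very different versions. A classifier trained on organism names scatters its votes among those phyla and often stops at Bacteria. Her discarded reads may include the strongest responders, and her genus totals may combine clades that respond in opposite directions.

The shortlist should be rebuilt, with most of the effort spent on the reference labels.

First, give each reference gene copy its own published clade, using a protein tree with known members wherever a label is missing. The organism's name must not decide this, and ambiguous copies stay unassigned. Retain environmental clones that sit inside clades, filling their empty ranks with placeholders.

Second, attach the clade to all six ranks, as in `Clade4_Bacteria;Clade4_Phylum;Clade4_Class;Clade4_Order;Clade4_Family;Clade4_Genus;`, substituting the real taxon names. Related genes now pool their votes at the top rank, and a genus's different clades remain separate in summaries.

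Third, recluster with OptiClust at an initial 97% similarity. Greedy clustering can bury a responding variant in a large OTU, and tightening its threshold may only multiply the OTUs.

Fourth, classify the representatives with mothur's classify.seqs, beginning at a lenient bootstrap cutoff of 50. Run identical references with and without prefixes to compare assignment at each rank. Better accuracy has not been established, so she should count errors on held-out references and adjust the cutoff accordingly.

Fifth, retest the nitrate effect on the whole table, checking its stability over about ten rarefactions.

Finally, list the responding OTUs by clade and deepest supported taxon, and verify each candidate on the tree. She should choose media for a particular genus only where that genus is supported. A clade name alone does not identify the host.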